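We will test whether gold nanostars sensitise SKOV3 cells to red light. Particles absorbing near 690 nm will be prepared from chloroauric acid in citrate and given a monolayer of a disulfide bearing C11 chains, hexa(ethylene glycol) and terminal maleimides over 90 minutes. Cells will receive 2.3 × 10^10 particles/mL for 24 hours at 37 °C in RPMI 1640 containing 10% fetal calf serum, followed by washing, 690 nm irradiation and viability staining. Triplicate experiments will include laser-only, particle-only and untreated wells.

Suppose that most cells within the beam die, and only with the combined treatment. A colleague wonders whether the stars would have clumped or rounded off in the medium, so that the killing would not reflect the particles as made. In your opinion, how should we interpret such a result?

Rounding is a reasonable concern because sharp gold tips tend to relax, shifting absorption towards shorter wavelengths. However, a packed C11 thiolate layer slows that rearrangement, and 37 °C is mild. Substantial rounding would also weaken absorption at 690 nm, so it would more readily explain a failed experiment than a successful one.

Clumping could matter if aggregates settled onto the cells, survived washing and supplied most of the heating. Bare citrate particles do aggregate in culture medium, but these carry hexa(ethylene glycol), which provides steric protection, and 90 minutes should give substantial coverage. The maleimides will hydrolyse or react with thiols such as that of albumin, which changes the surface but is more likely to maintain dispersion than to bridge particles. Some clustering in endosomes is expected, although that is a normal part of uptake, and these stars already absorb at the laser wavelength without it. Gross aggregation therefore seems unlikely to explain the killing.

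The result should be read as nanostar-dependent sensitisation of SKOV3 cells to 690 nm light, most probably through photothermal heating by particles retained after washing. Survival in the particle-only and laser-only wells shows that neither treatment suffices alone. The conclusion applies to the coated stars as delivered in serum, at this dose and light exposure, and does not imply selective targeting. Comparing extinction spectra before and after 24 hours in complete medium would answer the colleague directly, but the sensitisation finding does not depend on it.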